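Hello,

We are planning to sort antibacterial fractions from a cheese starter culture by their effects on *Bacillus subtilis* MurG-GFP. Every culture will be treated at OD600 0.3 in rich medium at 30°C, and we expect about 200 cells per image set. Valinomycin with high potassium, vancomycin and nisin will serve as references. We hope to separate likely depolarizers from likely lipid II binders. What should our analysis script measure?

Hello,

MurG's pattern does vary with growth phase, but treating everything at the same density takes care of that.

I would think more about turning a spatial pattern into a number. Most measures of unevenness are ruled by the brightest objects. If a protein is carried about in membrane domains, and several kinds of damage concentrate it, such a number reports that something happened while discarding the evidence of what it was.

In your cells, losing the potential makes fluid domains congregate, probably around clustered MreB, and MurG goes along without leaving the membrane. A script that expects depolarizers to smooth out the signal would therefore file them with the lipid II binders. You could spend months purifying a fraction for an activity it lacks.

Have the script find the large foci, which all three references produce, then mask them and analyse what remains. For each phase-dark cell, report the number of small membrane foci and the interior fluorescence separately, at 10 and 30 minutes. Set the small-spot detector on untreated cells. Then check it against the references: small foci persist with valinomycin, vanish with vancomycin, and yield to cytosolic signal with nisin. These are qualitative patterns, so take any cutoffs from your own controls. Use the resulting groups to choose fractions for DiSC3(5), GFP-MinD and GFP-MreB motion assays, and let those decide the mechanism.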